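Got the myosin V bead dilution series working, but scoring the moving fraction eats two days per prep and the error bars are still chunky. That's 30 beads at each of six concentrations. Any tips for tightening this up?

Your error bars are probably just counting statistics. Thirty beads gives a standard error of about 9 percentage points at 50% moving, and halving that takes four times as many, so I'd gain precision from the fit and save time on the scoring.

Fit all 180 outcomes together to P = 1 - exp(-c/c0), where c is motor concentration and c0 gives an average of one active motor per bead. Use binomial maximum likelihood and show Wilson intervals on the points. If your dilutions span the transition, you should already have c0 to roughly 15%, however chunky the individual bars look.

You only need the full curve on a prep or two, to show that it fits better than a model requiring two motors. Keep the low concentrations for that, since they help separate the shapes. For routine preps, scout with ten beads per concentration, then score about 40 at each of two concentrations giving roughly 40% and 80% moving. That gives similar precision for about half the work, because points near zero or saturation say little about c0.

To speed up scoring, check how long your existing movers took to start. If nearly all went within 15 seconds, use a fixed 20 to 30 second cutoff, and move on as soon as a bead makes a clear run. Lay down enough actin that a filament is always nearby, adjust bead density so you aren't hunting, and prepare several lanes per slide. Shuffle the concentration order and repeat the first at the end, because activity lost over two days can distort the curve. Fresh dilutions in about 1 mg/ml BSA, with excess calmodulin, also help.

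If you just need single-motor beads for stepping or force data, skip the series on later preps. Pick one dilution giving 20 to 30% movers, where roughly 85 to 90% of those carry one active motor, and tally the fraction while collecting your real data.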